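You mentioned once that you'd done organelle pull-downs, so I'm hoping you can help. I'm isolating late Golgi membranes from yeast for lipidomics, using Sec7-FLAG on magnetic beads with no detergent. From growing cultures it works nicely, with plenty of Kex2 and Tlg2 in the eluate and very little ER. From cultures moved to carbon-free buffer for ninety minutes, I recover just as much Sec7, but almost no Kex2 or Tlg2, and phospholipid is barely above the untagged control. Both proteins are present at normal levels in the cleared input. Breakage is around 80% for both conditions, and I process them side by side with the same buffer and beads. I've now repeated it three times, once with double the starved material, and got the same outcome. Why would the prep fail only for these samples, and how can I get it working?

Most likely, Sec7 has come off the Golgi in the starved cells, so your beads are capturing free protein. It is a peripheral membrane protein recruited by active Arf1 and other GTPases, and that recruitment is sensitive to energy depletion. Kex2 and Tlg2 are integral and would stay behind with the lipid, which explains why doubling the material didn't help.

To check, spin both cleared lysates at 100,000 g for 45 to 60 minutes and blot equivalent amounts of pellet and supernatant. I'd expect Sec7 to shift into the supernatant after starvation while Kex2 and Tlg2 still pellet. If you have fluorescent Sec7, imaging is quicker, but mount the cells in starvation buffer because glucose can restore puncta within minutes. If Sec7 still pellets, it may be in membrane-free aggregates, which would stay at the bottom of a flotation gradient as the membranes rise.

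Either way, the fix is an integral membrane bait with its tag facing the cytosol. I'd put 3xFLAG on the N terminus of Tlg2, under its own promoter, and make C-terminally tagged Drs2 or Kex2 in parallel as a backup. Tlg2 and Drs2 stay on the late Golgi as it remodels into fewer, larger compartments during starvation in potassium acetate, though it's worth confirming this in your buffer with a GFP fusion. Keep your detergent-free protocol, use the same bait for both conditions, and first check that the prep from growing cells resembles your Sec7 prep. Avoid adding glucose to bring Sec7 back, since that would also start reversing the lipid changes you want to measure.

These baits all cycle through endosomes, and starvation may shift their distribution. Before committing to lipidomics, blot the eluates for whichever of Kex2 and Tlg2 you didn't tag, plus Pep12 for endosomes, Vph1 for vacuoles and your ER marker. Include an untagged control for each condition, and normalise lipids to total recovered phospholipid, since bait recovery need not reflect membrane yield.

If neither bait is clean enough, enrich the Kex2-containing fractions on a sucrose gradient and immunoisolate from those, locating the peak separately for each condition because its density may change.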